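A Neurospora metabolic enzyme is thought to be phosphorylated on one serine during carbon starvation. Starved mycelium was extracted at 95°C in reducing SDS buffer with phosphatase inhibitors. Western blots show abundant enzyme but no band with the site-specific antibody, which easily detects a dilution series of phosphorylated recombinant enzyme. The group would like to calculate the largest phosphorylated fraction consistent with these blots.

Most people would divide the smallest detectable amount of standard by the amount of cellular enzyme loaded. To see why that fails, consider how the bands arise.

Within the linear range, the phospho signal is P = aNfr and the total signal is T = bN. Here N is the enzyme loaded, f is its phosphorylated fraction in the cell, r is the relative recovery of detectable phospho-epitope, and a and b are antibody response factors. Therefore P/T = (a/b)fr.

A blank constrains only the product fr. Hot SDS extraction can bring r near zero while T remains strong, even with inhibitors. A directly loaded standard says nothing about r, and enrichment merely raises N. We must hold f fixed and vary preparation.

1. Divide one culture, harvest it cold, and immediately freeze both portions in liquid nitrogen.
2. Extract one in hot SDS. Give the other about 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors.
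3. Disrupt the latter with 0.5 mm glass beads for about three one-minute rounds, cooling between them. Aim for 5 µg protein per µl.
4. Add SDS loading buffer, then heat only half at 95°C for five minutes.
5. Run 50 µg of all three preparations together and compare P/T, a relative measure rather than an occupancy.

Since f is shared, a band appearing only after bead lysis means r differed. If the heated half loses it, stop heating. If both halves keep it, suspect another feature of the hot extraction. Verify specificity with a site mutant, excess unphosphorylated enzyme, and a tag-induced shift. If everything is blank, spike phosphorylated standard in before lysis, then consider enrichment.

Evidence for such losses is thin and does not establish that heat removes phosphate. Most phosphoserines survive brief boiling, so retain hot SDS if it performs equally well.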